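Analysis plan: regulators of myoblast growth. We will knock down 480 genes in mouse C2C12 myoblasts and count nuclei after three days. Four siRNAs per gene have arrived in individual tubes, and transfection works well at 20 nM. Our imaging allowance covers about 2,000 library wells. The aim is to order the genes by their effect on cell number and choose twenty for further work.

The usual first choice would be to plate every siRNA separately and average by gene. That would consume 1,920 wells on one replicate. A pool of the same four can rank genes at least as reproducibly in 480, possibly because mixing dilutes each sequence's off-target effects.

We will therefore combine each gene's siRNAs at 5 nM apiece and run two independent transfections, using 960 wells. Counts will become y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation), calculated over each plate's library wells on the assumption that most genes do little. Genes will be ordered by mean z.

If the duplicates agree, spare wells will go to new sequences against the leading candidates. A third run would only repeat any sequence-specific bias, which is the main error.

Support for pooling is narrow, varies between labs and may not extend to myoblasts. We will test a subset in both formats with equal replication, correlate each with averaged siRNAs from another vendor, and switch only if bootstrapping over genes clearly favors singles.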